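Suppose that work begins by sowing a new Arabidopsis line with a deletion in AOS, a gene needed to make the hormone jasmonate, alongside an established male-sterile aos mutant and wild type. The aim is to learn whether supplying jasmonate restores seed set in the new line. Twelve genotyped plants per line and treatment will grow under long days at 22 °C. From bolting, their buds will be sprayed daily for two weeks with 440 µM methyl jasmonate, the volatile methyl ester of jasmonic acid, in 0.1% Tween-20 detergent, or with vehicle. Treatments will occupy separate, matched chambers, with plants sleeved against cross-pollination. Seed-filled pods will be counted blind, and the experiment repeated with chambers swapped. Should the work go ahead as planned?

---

AOS acts early in jasmonate synthesis, so can methyl jasmonate bypass its loss? Yes. Plants hydrolyze the ester to jasmonic acid and convert that to the active isoleucine conjugate, and neither step needs AOS. The dose is suitable for restoring fertility, and daily spraying for two weeks should catch many buds at the responsive stage. Later flowers may be sterile again, but that would not erase pods already filled.

Could the spray itself produce seed, through wetting, detergent or handling? The vehicle plants receive the same Tween-20 on the same schedule, so those effects fall on both groups. Wild type will also reveal whether spraying or sleeving depresses seed set.

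What about the treated plants living in a different chamber? Separation is needed because methyl jasmonate vapor could rescue the controls, but temperature and humidity affect pollen release, and twelve plants in one chamber share its quirks. The swap deals with this. A chamber effect would stay with the chamber, whereas a hormone effect would follow the spray. Any residue sufficient to matter after the swap should show up as seed on the established mutant given vehicle.

Might stray pollen imitate rescue? These mutants are female-fertile, so wild-type neighbors could father seed. However, Arabidopsis sheds little pollen into the air, the plants are sleeved, and vehicle-treated mutants face the same exposure. Genotyping also excludes fertile heterozygotes that could be mistaken for rescued plants.

Finally, could the new line carry another mutation that the established one lacks? It could, and a second cause of sterility might prevent rescue. Yet the established mutant would then set seed beside it, showing that the treatment worked and that the new line really responds differently. That still answers the question, which is whether jasmonate restores seed set in this line.

I am confident that the design can give a clear answer, with blind counts and enough plants for such a large expected effect. The work should go ahead as planned.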